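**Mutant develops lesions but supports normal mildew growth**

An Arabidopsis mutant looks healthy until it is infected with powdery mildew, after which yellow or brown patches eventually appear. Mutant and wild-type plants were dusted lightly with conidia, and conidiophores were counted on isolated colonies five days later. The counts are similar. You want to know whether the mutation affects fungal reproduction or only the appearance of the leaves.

Retest with a heavy inoculum, harvest on day seven, and count per unit of leaf area. Powdery mildew needs living cells, and a light inoculum can delay and weaken the host's necrotic response. A day-five count may therefore precede any resistance and give a false negative.

1. Inoculate three-week-old plants of both genotypes together at **about 100 conidia/mm²**. Check deposition on agar-coated coverslips set among the pots. Keep some plants uninoculated to confirm that they stay free of lesions.
2. Harvest at **seven days**, taking at least ten leaves per genotype, each from a different plant. If a pilot shows that lesions start much earlier or later than day four, harvest about three days after onset.
3. Photograph the leaves, measure their green, yellow and brown fractions, and stain with trypan blue.
4. Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Include dead and empty fields, since skipping them inflates the result.
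5. Colonies merge at this density, so calculate **conidiophores/mm² = total count ÷ (number of fields × field area)**. Use plants as replicates, and repeat with an independent inoculation.
6. Run a parallel set at about 1 conidium/mm². Measure hyphal length through day four and conidiophores per colony on day five to detect any earlier resistance.

Normal early growth followed by reduced sporulation suggests late-acting resistance, although it does not prove that necrosis is the cause. Accept a negative result only if lesions appeared well before harvest.

These settings rest on limited evidence, and the contribution of density apart from timing and scoring unit is uncertain. To check it, score 1, 20 and 100 conidia/mm² by area on days five and seven, comparing genotypes within each condition.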